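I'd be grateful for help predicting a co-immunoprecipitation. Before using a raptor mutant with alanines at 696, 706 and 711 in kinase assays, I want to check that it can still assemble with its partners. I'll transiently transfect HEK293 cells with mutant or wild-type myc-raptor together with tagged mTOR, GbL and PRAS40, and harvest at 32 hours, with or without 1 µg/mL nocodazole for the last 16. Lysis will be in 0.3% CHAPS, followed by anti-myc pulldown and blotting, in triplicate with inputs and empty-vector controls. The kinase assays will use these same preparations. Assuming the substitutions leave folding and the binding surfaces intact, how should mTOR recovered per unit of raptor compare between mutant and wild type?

Let's start with what holds the complex together. Raptor binds mTOR through folded surfaces that we are assuming are intact, and 0.3% CHAPS preserves that interaction. Removing three phosphorylation sites therefore gives us no particular reason to lose mTOR, with or without nocodazole.

We might worry that overexpression drives the subunits together and hides a phosphorylation-dependent change in affinity. If concentrations sit well above the dissociation constant, a severalfold change could indeed go unseen. That would limit claims about endogenous complexes, but we are asking whether these very preparations contain assembled complex for kinase assays, and the pulldown measures that directly.

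We should also consider unequal expression, since excess free raptor lowers the mTOR-to-raptor ratio without any binding defect. A twofold difference could matter if mTOR is limiting, but matched constructs that fold normally should express similarly, and our inputs will show whether they do.

So we expect about the same mTOR per unit of raptor for mutant and wild type, a ratio near one, in both untreated and nocodazole-treated cells, with little in the empty-vector lanes. GbL and PRAS40 should also be retained. We can then proceed to the kinase assays, normalising activity to recovered mTOR.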